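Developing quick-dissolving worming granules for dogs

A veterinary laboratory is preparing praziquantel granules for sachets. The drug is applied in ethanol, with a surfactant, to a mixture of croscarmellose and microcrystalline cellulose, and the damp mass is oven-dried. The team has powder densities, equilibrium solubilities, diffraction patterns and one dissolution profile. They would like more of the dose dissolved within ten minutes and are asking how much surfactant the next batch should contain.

Test the order of addition first. If release is being slowed by drying the drug together with microcrystalline cellulose (MCC), even a large increase in surfactant may leave it unchanged. Holding the MCC back until after drying can then give about a twofold gain in early release. Favourable solubility and weak drug diffraction peaks do not exclude this problem, since neither measures how quickly drug leaves a granule.

Drying with MCC can also outperform a dry blend. Experience differs among laboratories for unknown reasons, and the following recipe has backing only for ezetimibe, so treat it as something to verify with praziquantel.

1. For each gram of drug, take 0.25–0.75 g of polyoxyl 40 hydrogenated castor oil and just enough ethanol to dissolve both.
2. Work the liquid into about 2.5 g of croscarmellose, with no MCC present.
3. Hold at 40 °C for one day, then retain granules of roughly 0.3–0.85 mm.
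4. Mix in dry MCC in portions, allowing for about 10 g. Stop when Carr's index reaches about 20% or less. Calculate it as 100 × (tapped density − bulk density) / tapped density.
5. Prepare that exact composition by the existing process, with a matching sieve cut. Prepare a dry blend too.
6. Measure ten-minute release from three samples of each under identical conditions.
7. Adopt the best process, and only then adjust surfactant according to early release.

For a batch that lags despite comparable solubility, inspect the excipient. Electron microscopy may reveal matrix-like clumps. Cellulose crystallinity may also be higher, which you can estimate from copper-radiation diffraction intensities at 22.5° and 18° 2θ as 100 × (I22.5 − I18) / I22.5. Neither sign establishes the cause.

The winner may change with smaller granules, reduced MCC, soluble fillers or a medium without surfactant, so confirm it in the final sachet formulation.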